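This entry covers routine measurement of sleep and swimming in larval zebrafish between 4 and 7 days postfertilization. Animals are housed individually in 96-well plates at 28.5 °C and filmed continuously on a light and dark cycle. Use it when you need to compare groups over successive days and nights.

Topping up open wells daily lets salts concentrate and then abruptly dilutes them, which may weaken behavior, though this link is untested.

1. Fill wells to the rim and dry the rims so that adhesive grips.
2. Seal with optical qPCR film to stop evaporation. Larvae tolerate this despite concerns about oxygen.
3. Load spare larvae, because wells with bubbles can track badly and must be excluded.
4. Keep the film on throughout to avoid disturbance.
5. Afterward, exclude wells with new bubbles or leaks, and confirm that controls stayed rhythmic.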